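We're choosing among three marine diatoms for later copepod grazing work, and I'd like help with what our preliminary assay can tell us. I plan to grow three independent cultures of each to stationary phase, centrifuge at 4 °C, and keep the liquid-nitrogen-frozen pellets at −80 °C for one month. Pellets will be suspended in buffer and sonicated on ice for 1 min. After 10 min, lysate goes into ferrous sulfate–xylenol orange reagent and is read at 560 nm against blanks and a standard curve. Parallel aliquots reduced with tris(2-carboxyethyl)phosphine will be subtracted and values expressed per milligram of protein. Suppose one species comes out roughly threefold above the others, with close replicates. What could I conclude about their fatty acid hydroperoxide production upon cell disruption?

Disrupting diatoms lets lipases release fatty acids, which lipoxygenases convert to hydroperoxides within minutes. Your assay detects these through iron oxidation, and subtracting the phosphine-reduced aliquot removes pigment absorbance and other non-peroxide background.

Could freezing create the difference? It would have to destroy about two-thirds of the activity in two species while sparing the third, or heavily oxidize the lipids of just one. Snap-frozen pellets generally retain enzyme activity well for a month at −80 °C, and lipid oxidation is very slow at that temperature. All three also share the same handling, and you are about to rupture the cells anyway. Storage might shift absolute values somewhat, but it is an unlikely source of a threefold gap that repeats across independent cultures.

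You could conclude that, at stationary phase, this species accumulates roughly three times as much fatty acid hydroperoxide per milligram of protein in the ten minutes after disruption, measured as equivalents of your standard. It is a sound choice as the high producer for your grazing work.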